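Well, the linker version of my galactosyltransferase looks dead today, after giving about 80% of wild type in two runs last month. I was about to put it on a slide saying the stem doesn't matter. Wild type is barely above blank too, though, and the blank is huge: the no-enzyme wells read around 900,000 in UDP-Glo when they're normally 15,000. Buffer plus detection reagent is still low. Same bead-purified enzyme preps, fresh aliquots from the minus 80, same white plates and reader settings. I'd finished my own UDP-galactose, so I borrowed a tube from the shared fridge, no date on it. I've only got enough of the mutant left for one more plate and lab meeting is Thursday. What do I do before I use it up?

The borrowed UDP-galactose is almost certainly carrying free UDP, probably from breakdown in the fridge. UDP-Glo detects that directly, which explains the huge blank with clean buffer. Wild type failed too, so today's plate doesn't count against your mutant.

Leave the mutant frozen and get fresh, high-purity UDP-galactose today, ideally the grade sold for UDP-Glo. Run an enzyme-free plate with buffer, acceptor alone, borrowed donor, new donor and the complete new mix at assay concentrations, plus UDP standards. The new mix should read near your usual 15,000. If it stays high, replace whichever component lights up.

Next, run wild type alone. Once it gives its usual signal, use the mutant alongside wild type and blanks in triplicate, with matched enzyme amounts and a time point in the linear range. If wild type stays weak over a clean blank, remake the buffer and manganese, then try another aliquot. Freeze the new donor in single-use aliquots and add manganese just before starting, since it speeds breakdown.

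If clean donor won't arrive before Thursday, save the mutant and show last month's two runs as preliminary. I'd title the slide "Linker replacement retains about 80% activity in vitro", because the stem could still matter for Golgi localization or function in cells.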